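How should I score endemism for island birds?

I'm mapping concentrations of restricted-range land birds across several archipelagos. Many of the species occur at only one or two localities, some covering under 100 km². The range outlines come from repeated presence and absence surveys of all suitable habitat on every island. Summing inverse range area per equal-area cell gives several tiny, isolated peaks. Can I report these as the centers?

Yes. Such peaks are suspect when ranges are merely buffers around a record or two, because underestimated areas give collecting sites enormous weights. That situation calls for adding a large constant to each area, starting near 60,000 km². Your outlines, though, come from repeated searches of all suitable habitat, including places where the birds were absent. The small ranges are real, and so are the peaks. Keep summing 1/A and report those centers. A large constant would flatten the very differences your surveys established.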